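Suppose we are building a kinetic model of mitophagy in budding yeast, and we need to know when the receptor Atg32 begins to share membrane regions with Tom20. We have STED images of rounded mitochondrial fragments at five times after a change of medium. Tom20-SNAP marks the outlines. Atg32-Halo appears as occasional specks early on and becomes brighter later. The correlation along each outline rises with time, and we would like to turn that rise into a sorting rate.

Before you fit that curve, ask whether it would rise if nothing were being sorted. It could. A scarce protein, incompletely labelled and divided among tiny STED spots, gives a profile dominated by chance. Observed r is about true r times the square root of q1 times q2, each q being the real fraction of a channel's variance. More receptor raises its q, so your sorting rate might be an expression rate.

We therefore move Halo, which usually labels more densely than SNAP, onto Tom20 and image that by STED. We fuse Atg32 to GFP and record it confocally first. After checking registration, we trace the STED outlines, correlate both intensities along them, and compare with circularly shifted profiles. We match fragment sizes and plot r beside receptor brightness.

Support for GFP comes from observed signal quality, so test whether profiles reproduce at your dimmest time point. Fit only times with usable signal, and remember that your model now describes co-distribution at roughly 250 nanometres.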